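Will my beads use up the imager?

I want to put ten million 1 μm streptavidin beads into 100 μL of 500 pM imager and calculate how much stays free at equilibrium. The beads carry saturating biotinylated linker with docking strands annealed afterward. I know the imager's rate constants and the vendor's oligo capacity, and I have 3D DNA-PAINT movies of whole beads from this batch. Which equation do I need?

Solve c_total = c_free + S × c_free/(K_d + c_free), where K_d = k_off/k_on and S is the molar concentration of accessible sites. Getting S right matters most. Vendor capacity could inflate it a thousandfold, because such beads may offer only hundreds of usable sites each. That evidence covers one product, so use your movies. Count binding events per whole bead, simulate event totals for different site numbers under your imaging conditions, and invert the curve. Multiply the mean site number by the molar bead concentration to get S, keeping the same k_on throughout.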